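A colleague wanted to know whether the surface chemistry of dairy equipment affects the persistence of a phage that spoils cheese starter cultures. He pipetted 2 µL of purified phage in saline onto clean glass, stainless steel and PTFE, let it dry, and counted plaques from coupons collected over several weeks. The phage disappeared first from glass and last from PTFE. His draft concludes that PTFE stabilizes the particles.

That conclusion is premature. Drops bead on PTFE and spread on glass, so the same dose can be packed about five times more densely on PTFE. Denser deposits stay detectable longer without any help from surface chemistry.

He should photograph the footprints beside a scale and divide dose by wetted area. He should then repeat with equal doses and volumes covering equal marked areas, checking that the liquid stays put. Because this effect needs confirming for his phage and materials, he should include a tenfold lower density. Differences remaining at matched density would suggest other material effects.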